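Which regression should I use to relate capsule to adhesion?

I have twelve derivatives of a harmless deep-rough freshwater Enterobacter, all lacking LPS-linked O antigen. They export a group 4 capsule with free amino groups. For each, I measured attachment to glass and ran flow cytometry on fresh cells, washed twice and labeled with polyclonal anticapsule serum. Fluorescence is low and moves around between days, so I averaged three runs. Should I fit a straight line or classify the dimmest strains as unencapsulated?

Remeasure capsule before fitting either model. In this background it probably comes off during washing, so your predictor may partly describe handling. Averaging will not remove that bias, and dim live cells are not necessarily unencapsulated.

Grow fresh cultures to OD600 0.5, spin gently once, and take the unwashed pellets up in 0.5% formalin in plain PBS at 2 × 10^7 cells/mL. Leave out Tris, glycine and BSA. Rock overnight at room temperature, and only then wash and label. Formalin may sound like a bad match for an amino-bearing antigen, but polyclonal binding can persist, and those amines are probably what lets it secure the capsule. Adding it after labeling is too late.

This rests on experience with just one polymer, so run several cultures both ways, with a polymer-negative strain and unrelated serum. You want brighter, more repeatable staining with clean controls. If it gets dimmer, fix for less time.

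Then plot adhesion against mean fluorescence minus the secondary-only mean, and choose your model from that plot. No correction factor can salvage the old values.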